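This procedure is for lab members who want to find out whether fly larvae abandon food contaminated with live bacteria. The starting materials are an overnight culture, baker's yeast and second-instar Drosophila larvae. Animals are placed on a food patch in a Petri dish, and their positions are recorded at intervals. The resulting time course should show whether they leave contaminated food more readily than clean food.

1. Pour LB or apple-juice agar, because the plate is part of the stimulus. Plain agar and agarose look neutral but can abolish escape from Erwinia carotovora Ecc15. Stationary-phase cells apparently need fresh nutrients to make aversive cues, and yeast paste alone is insufficient.
2. Resuspend the culture in PBS to OD600 200 and stir 100 µL into 0.5 g of yeast. This dose acts quickly with Ecc15.
3. Rest a 100 µL patch on the nutrient plate at room temperature so that the bacteria can use its nutrients. Thirty minutes works, although the minimum is unknown.
4. Add at least 40 rinsed larvae, keep them dark, and score the fraction off the food repeatedly for at least 2.5 hours. Most should have left Ecc15 by then. Use triplicate plates in three independent experiments.
5. Include clean yeast, heat-killed cells and density-matched harmless E. coli on nutrient agar. Larvae should stay on all three, showing that the plate does not lure them away.
6. Run the live mixture on agarose alongside to check substrate dependence. Never conclude indifference from agarose alone.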